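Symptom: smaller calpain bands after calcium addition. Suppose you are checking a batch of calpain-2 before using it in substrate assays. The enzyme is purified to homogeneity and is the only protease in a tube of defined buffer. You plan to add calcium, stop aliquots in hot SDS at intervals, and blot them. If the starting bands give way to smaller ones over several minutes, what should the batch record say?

Most people would write down autolysis, and here they would be right. That reading becomes unsafe in cell samples, where other proteases are present during culture and extraction. In melanoma cells, for instance, the calpain-3 variant hMp84 gives similar fragments even with its active site disabled. Your tube contains just one protease, so nothing else is available to do the cutting, either during incubation or during sample preparation. Run the time course as planned, and record the conversion to smaller bands as calcium-induced autolysis of calpain-2.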